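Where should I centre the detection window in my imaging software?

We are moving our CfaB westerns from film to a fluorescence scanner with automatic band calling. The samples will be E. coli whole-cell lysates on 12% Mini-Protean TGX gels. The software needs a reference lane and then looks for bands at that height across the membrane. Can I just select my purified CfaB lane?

The scanner records where proteins ended up in the gel, and that depends on the sample they travelled in. CfaB in E. coli whole-cell lysate runs above purified CfaB, so your proposed window risks missing real bands. Add 500 ng of purified CfaB to a CfaB-negative lysate with the same buffer and cell density as your samples, and load an equal volume beside 500 ng of pure standard. Mixing brings the standard to about the native height. Select that mixed lane as the software's reference and centre the window on its CfaB band.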